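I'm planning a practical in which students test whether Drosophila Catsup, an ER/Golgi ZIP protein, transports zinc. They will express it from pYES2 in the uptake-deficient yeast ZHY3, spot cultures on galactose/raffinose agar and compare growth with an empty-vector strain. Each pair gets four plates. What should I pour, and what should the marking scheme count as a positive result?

Expect induced Catsup to slow growth. It releases organellar zinc, overloading the cytosol even in ZHY3, so marking for improved growth would fail a working transporter.

Pour three induction plates: plain, 20 µM TPEN (a cell-permeable chelator) and 3 mM ZnCl₂. Make the fourth non-inducing dextrose. Have students spot tenfold dilutions of both strains on each and incubate at 30 °C. The Catsup spots themselves must improve on TPEN, since a weakened control also narrows the gap. Count that rescue, together with selective worsening by zinc, as consistent with transport into the cytosol.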